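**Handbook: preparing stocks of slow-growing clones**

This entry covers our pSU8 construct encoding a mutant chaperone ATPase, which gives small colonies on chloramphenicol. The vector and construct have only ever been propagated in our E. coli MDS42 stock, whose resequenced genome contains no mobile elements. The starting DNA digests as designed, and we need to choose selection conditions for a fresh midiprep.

Most people would reach for 25 µg/ml chloramphenicol, and here that is right.

1. Check the host record. In strains carrying IS10, this dose can select burdened pSU8 clones with IS10 upstream of cat, adding 1.3 kb to the backbone, so about 10 µg/ml is safer. Our host has no IS10 to donate.
2. Plate and grow at 25 µg/ml as usual, since that reason for lowering the dose is absent.
3. Use a fresh colony and compare the final digest with the starting DNA, because difficult inserts can still suffer deletions.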